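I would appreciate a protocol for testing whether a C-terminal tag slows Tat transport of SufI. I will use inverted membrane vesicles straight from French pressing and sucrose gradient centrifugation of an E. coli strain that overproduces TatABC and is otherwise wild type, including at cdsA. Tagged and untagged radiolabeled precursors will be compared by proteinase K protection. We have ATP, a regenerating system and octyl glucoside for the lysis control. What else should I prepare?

Run both precursors side by side on one batch of your vesicles, used just as they are. Tat transport needs added MPIase glycolipid when the E. coli machinery has been reconstituted from octyl glucoside. Your vesicles are intact membranes from cells with native cdsA, so they bring their own, and detergent only enters a control after transport is over.

Give each precursor 45 minutes at 37°C with vesicles, 1 mM ATP, 1 mM MgSO4 and the regenerating system, taking earlier samples too so that you can compare rates. Treat the samples with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Besides the lysis control, prepare a twin-lysine substrate, a protonophore reaction and vesicles without TatABC.

Only a small share of the input will be protected, which is normal for inverted vesicles. Quantify all protected SufI against each precursor's own input and subtract background. If the tagged protein reproducibly accumulates more slowly, conclude that the tag hinders transport. If the curves match, keep the tag.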